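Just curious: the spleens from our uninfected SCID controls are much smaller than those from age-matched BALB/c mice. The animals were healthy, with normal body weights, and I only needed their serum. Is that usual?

Yes, that's normal. SCID mice lack mature B and T cells, which make up most of the white cells in a BALB/c spleen, so the white pulp barely develops. An adult BALB/c spleen weighs around 100 mg, and a SCID spleen is often half that or less, with body weight unaffected. The thymus and lymph nodes are tiny too.

There's no reason to doubt the serum. It will contain little or no immunoglobulin, which matters mainly if you use it as a negative control in an antibody assay, where it can give a lower background than normal BALB/c serum.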